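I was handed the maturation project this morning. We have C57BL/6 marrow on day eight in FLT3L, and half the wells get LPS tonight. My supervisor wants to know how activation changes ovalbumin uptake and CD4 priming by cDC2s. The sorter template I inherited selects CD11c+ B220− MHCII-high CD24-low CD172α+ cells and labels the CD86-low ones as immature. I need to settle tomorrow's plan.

Above all, I must add CD115 and CX3CR1 and sort my cDC2s as negative for both. The template admits double-positive DC precursors, possibly half of the untreated gate, and its CD86-low selection enriches them. They are greedy for antigen and poor at priming. Since overnight LPS depletes them, I could see uptake fall and priming rise merely because the mixture changed.

Could I get away with excluding monocytes? No, these cells come from common DC progenitors and pre-cDCs. They express Zbtb46 too, so that would not reassure me either.

My panel will be viability, CD11c, B220, MHCII, CD24, CD172α, CD115, CX3CR1 and CD83, leaving one channel for ovalbumin. CD115 is labile, so harvested cells stay on ice. I will select live singlets, follow the template as far as CD172α, and place the CD115 and CX3CR1 boundaries using fluorescence-minus-one tubes. Only within the double negatives will I call CD83− cells immature and CD83+ cells mature. The double positives get their own collection tube.

I will report all three frequencies with and without LPS. The figure of a half comes from one laboratory, and ours could differ.

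For capture, parallel wells get fluorescent ovalbumin for an hour at 37°C or 4°C, and I will read each subset individually. For priming, I will pulse other wells with 100 µg/mL ovalbumin for 30 minutes, wash, sort, and plate graded numbers with 25,000 naive OT-II cells for three to five days. I need survival counts as well, because precursors fare badly in co-culture and that may partly explain a weak response.

I should not panic if the purified cDC2s look dim for ovalbumin. Strong priming and overnight clusters with dendrites are what I am looking for. Any claim about LPS changing cDC2 function will have to rest on the double-negative cells.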